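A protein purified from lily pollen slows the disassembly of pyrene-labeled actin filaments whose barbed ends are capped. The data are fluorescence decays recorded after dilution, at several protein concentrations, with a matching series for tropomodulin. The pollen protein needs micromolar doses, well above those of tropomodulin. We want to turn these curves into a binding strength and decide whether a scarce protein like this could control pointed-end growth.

Start with what produces the signal. At free protein concentration c, a fraction c/(K + c) of pointed ends is occupied. If occupancy reduces an end's rate by a fraction A, the rate relative to a protein-free control is

r = 1 − A·c/(K + c).

After dilution, that rate reflects subunits leaving ADP ends. Growth involves subunits joining ATP or ADP-Pi ends. Nothing in the derivation requires these processes to share A or K, so the decays cannot supply the growth midpoint. It can be 100 to 250 times lower, enough to overtake tropomodulin.

Measure it directly. Incubate 0.8 µM F-actin and 8 nM capping protein with the pollen protein, titrated from low nanomolar to micromolar. Add 2 µM monomeric actin (8% pyrene-labeled) in polymerization buffer, and fit the normalized initial slopes to the equation. Repeat with tropomodulin.

Report the growth K as an apparent dissociation constant and the decay K as a half-maximal inhibitory concentration. The gap is known from only one protein family in vitro, so the pollen protein could still prove weak in both assays.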